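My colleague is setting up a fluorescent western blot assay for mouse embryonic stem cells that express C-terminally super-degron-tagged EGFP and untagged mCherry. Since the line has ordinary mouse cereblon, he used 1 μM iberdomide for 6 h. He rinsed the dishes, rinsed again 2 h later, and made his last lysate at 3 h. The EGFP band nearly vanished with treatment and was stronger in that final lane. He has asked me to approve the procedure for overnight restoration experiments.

I would not approve it yet, because the dose is too high for dependable recovery and the blot ends too early to show this. Following 0.1–1 μM iberdomide, the tagged protein comes up at 3 h and goes back down by 6 h. This happens in the cells, whichever instrument reads it. His second rinse will not protect him. Lingering drug is a possible but unconfirmed explanation, and whether much harder washing helps is unknown.

He also gains little from so much drug. Even with wild-type cereblon, 10 nM works nearly as quickly and removes close to nine tenths of the reporter in 6 h. I recommend repeating the work as follows.

1. Make 10 nM for 6 h the main condition. Add 1, 3 and 30 nM, and follow all of them through recovery, since the boundary for relapse between 10 and 100 nM has not been located.

2. Rinse and feed with drug-free medium. Prepare vehicle dishes with identical rinses, plus dishes that remain in iberdomide.

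3. Lyse parallel dishes before dosing and at 0, 3, 6 and 24 h after washout. The 6 h lane is essential. Earlier lanes are needed only for a rate.

4. Probe for both proteins and quantify within the detector's linear range. Divide the background-subtracted EGFP band by the background-subtracted mCherry band, then by the matching vehicle ratio.

5. Adopt the smallest dose that gives adequate depletion with 6 h and 24 h ratios close to or above the 3 h ratio. If the band weakens again, cut the dose before trying more rinses.

With 10 nM, he should plan on about 70% of the starting amount from 3 h through the next day. If his overnight experiments use another tagged protein, he must check its degradation and return separately.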